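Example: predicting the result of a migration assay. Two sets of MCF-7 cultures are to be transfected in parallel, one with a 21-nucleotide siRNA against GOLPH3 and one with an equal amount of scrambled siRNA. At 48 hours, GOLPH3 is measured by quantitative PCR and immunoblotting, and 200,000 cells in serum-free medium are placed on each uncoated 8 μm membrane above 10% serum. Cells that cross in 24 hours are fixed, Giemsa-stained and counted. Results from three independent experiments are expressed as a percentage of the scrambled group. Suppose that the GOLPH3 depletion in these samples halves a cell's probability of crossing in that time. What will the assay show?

In this assay, cells settle on a porous membrane and move towards the serum below. They must actively squeeze through the 8 μm pores, and because the membrane is uncoated, there is no matrix to digest. Cells remaining on top are wiped away, and those on the underside are counted. The count is approximately the number loaded multiplied by each cell's probability of crossing in the time allowed. Silencing by siRNA usually lasts several days, so the depletion measured at 48 hours should persist through the migration period, which ends at 72 hours.

Transfection can itself stress cells, and introducing a short RNA duplex might alter their movement regardless of its target. To change the result, however, that effect would have to differ between the groups. Here both are transfected in parallel with the same amount of siRNA, and the result is expressed relative to the scrambled group. If the procedure lowered migration by a fifth, for example, it would do so in both sets, leaving their ratio unchanged.

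We can therefore work directly from the stated probability. MCF-7 cells are weakly migratory, so suppose for illustration that 2% of the scrambled cells cross. Of 200,000 loaded, about 4,000 would reach the underside. With the probability halved to 1%, about 2,000 GOLPH3-depleted cells would do so. A different baseline would change both counts but give the same proportion.

The assay will show about half as many Giemsa-stained cells on the knockdown membranes. With the scrambled group set to 100%, **migration after GOLPH3 knockdown will be about 50%**, with ordinary scatter among the three experiments, alongside reduced GOLPH3 mRNA by quantitative PCR and a weaker band on the immunoblot.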